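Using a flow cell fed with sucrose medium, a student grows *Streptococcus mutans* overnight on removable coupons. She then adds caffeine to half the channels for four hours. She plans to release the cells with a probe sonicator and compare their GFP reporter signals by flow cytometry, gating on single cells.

**Most people would first tune the probe on untreated coupons. Why is that insufficient?**
Caffeine can make biofilms harder to disrupt within hours, apparently through a lectin that binds cells to matrix. Treated samples may stay clumped.

**What would the cytometer miss?**
Its gate would exclude those clumps, possibly removing the most responsive cells.

**How should she choose her setting?**
She should sonicate both groups for increasing times, inspect them microscopically, and give all samples the shortest time that disperses the most resistant group, confirming that controls stay viable and fluorescent.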